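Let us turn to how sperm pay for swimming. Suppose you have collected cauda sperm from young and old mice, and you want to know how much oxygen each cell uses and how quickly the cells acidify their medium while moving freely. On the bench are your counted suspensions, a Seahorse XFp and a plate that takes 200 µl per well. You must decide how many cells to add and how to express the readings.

Base both decisions on the two microliters that the instrument actually measures. When the probe descends, it encloses just one percent of your suspension. Add a million sperm, as you would for attached cells, and only ten thousand contribute. So put about eight million into each uncoated well.

Afterward, mix the well, count a ten-microliter sample, and multiply sperm per microliter by two. Divide your rates by that number. If you divide by everything in the well, you will be about a hundredfold too low.

Won't so many sperm suffocate? Oxygen does dip during a three-minute reading, but two minutes of mixing and one of waiting replenish it. You can expect steady basal rates for around fifty minutes without tethering anything. Skip the first two cycles and average the next four.

This density comes from one strain on one instrument model, so inspect your own raw oxygen trace. If it fails to rebound, lengthen the mixing or reduce the load. Check for settling too, because it exaggerates each cell's apparent activity.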